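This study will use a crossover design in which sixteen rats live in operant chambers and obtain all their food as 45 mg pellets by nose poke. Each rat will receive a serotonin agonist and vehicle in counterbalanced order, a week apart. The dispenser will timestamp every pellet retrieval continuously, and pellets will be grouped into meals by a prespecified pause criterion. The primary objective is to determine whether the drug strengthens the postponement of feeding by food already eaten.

The primary analysis will relate intermeal intervals to reconstructed gut fullness. Intervals will not be divided by pellet counts, because counts omit food remaining from previous meals and the quotient absorbs baseline waiting. Using each rat as its own control removes neither problem.

Fullness x will start at zero after a long predose pause. Each pellet will add 0.045 g, and between retrievals x will decline to max(0, √x − k × gap/2)². A single k, selected by prediction of held-out vehicle intervals, will serve both conditions.

Every complete interval will be paired with x at the preceding meal's last pellet. We will fit `interval ~ fullness * treatment + period + (1 | rat)` separately by lighting phase, carrying fullness across phases. Treatment contrasts will be the slope and the predicted interval at matched fullness. Sensitivity analyses will use 0.5k and 1.5k.

Because existing support comes mainly from one chow, we will check the fit against a moving average and compare prediction errors with the ratio's. Without emptying measurements, slope changes will not be attributed specifically to altered sensitivity.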